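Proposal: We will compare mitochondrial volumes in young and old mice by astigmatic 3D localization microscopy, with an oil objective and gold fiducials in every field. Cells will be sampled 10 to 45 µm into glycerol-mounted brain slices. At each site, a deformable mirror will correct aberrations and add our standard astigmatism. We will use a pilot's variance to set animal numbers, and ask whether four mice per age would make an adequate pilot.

Review: Drift is the obvious concern in long recordings, but the fiducials allow it to be tracked and removed. I am more interested in the use of one encoding setting across a wide range of depths. When position is read from the shape of a spot, anything that blunts the change in shape makes real displacements look smaller. Correction removes only part of the distortion, and the remainder grows with distance into the sample.

Here, even glycerol leaves an index mismatch with the oil, and higher-order spherical aberration survives the mirror. Deep spots will be too round, so deep mitochondria will look flattened. The pilot would count this as biological variance, and any difference in sampling depth between groups could pass for ageing.

Before settling on four mice or any other number, arrange for the applied astigmatism to increase with depth. Record the width difference, wx − wy, against z near the coverslip. Simulate the point spread function at each working depth, subtracting only the modes that the mirror corrects, and tabulate the amplitude that reproduces that reference curve. At each cell, measure depth, optimize the mirror and add the tabulated amplitude. Confirm at 45 µm that known stage steps, scaled for focal shift, give matching z shifts, and then run the pilot with those settings.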